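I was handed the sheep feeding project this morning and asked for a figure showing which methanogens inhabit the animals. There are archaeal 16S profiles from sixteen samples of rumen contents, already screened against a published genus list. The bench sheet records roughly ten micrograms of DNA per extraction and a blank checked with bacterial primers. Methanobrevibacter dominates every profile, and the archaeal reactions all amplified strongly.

Does that blank leave me with a problem? It would if these samples held hardly any DNA. Methanogens can turn up in extraction blanks, and both bacterial primers and lists from bacterial surveys would miss them.

But I have ten micrograms per extraction from densely populated rumen contents, with strong archaeal amplification. Stray reagent DNA could not plausibly dominate those reactions. I will accept Methanobrevibacter as resident, calculate each major genus's share of archaeal reads per sheep, and draw the stacked bars. This figure needs no additional sequencing.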